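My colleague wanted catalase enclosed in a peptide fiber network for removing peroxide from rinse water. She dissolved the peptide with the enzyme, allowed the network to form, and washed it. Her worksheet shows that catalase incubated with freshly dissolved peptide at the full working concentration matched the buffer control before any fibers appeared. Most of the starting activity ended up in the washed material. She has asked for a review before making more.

The preparation is sound. Mixing everything together would be a concern if free peptide inhibited the enzyme, since exposure is greatest before fibers form. Such systems call for assembling the scaffold separately and removing residual monomer before loading. Her worksheet already covers that period of exposure, and the catalase was unaffected. Separate assembly would add days of work and favor surface binding when she wants enclosure.

She should make the next batch at the same concentrations, with a peptide-free enzyme control held for the same time. After collecting and washing the network, she should divide its total activity by the control's to obtain recovery. Dividing its activity by the product of free catalase specific activity and scaffold mass will give active loading. Protein and activity measurements on the supernatant and washes will show how much enzyme escaped.

The remaining checks are routine. She should confirm retention after washing with up to 300 mM salt and repeat with an independent peptide batch. I recommend going ahead with her present order of addition.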